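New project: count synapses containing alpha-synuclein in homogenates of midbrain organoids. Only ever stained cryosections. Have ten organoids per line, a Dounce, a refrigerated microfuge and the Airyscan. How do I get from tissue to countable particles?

Make crude synaptosomes, stick them to coverslips and stain them much like sections. Pilot on one organoid, then use three pools of three per line.

Homogenize fresh tissue in 0.5 to 1 mL ice-cold 0.32 M sucrose, 10 mM HEPES, pH 7.4, with protease inhibitors, using 10 to 15 slow strokes. Remove any Matrigel first. Spin at 1,000 g for 10 minutes, then spin the supernatant at 12,000 g for 20, both at 4°C. Gently resuspend that pellet in 100 µL and measure protein. Avoid further pelleting and delays, which aggregate even unfixed synaptosomes.

Dilute in PBS and settle 0.5, 2 and 8 µg onto polylysine-coated #1.5 coverslips for an hour in the cold, to find a density giving separate particles. Rinse off unattached material before fixing, since formaldehyde clumps suspended synaptosomes and can create false pairs. Fix in 4% PFA for 15 minutes. Permeabilize with 0.1% Triton, block, and stain for synaptophysin, Homer1 and alpha-synuclein.

Take short Airyscan stacks at 63x in ten random fields with fixed settings. Report the fraction of synaptophysin/Homer1 pairs containing alpha-synuclein, since raw counts depend on yield. Dopaminergic terminals often lack Homer1, so swap it for TH on a second coverslip.

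Include no-primary and single-stain controls, ideally an SNCA knockout, and rotate one channel 90 degrees to estimate chance overlap. Rotation won't reveal aggregates, so in the pilot, mix two separately dyed aliquots before pelleting and look for particles carrying both colors. Check the antibodies on age-matched cryosections first. If synapses are scarce there, let the organoids mature longer.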